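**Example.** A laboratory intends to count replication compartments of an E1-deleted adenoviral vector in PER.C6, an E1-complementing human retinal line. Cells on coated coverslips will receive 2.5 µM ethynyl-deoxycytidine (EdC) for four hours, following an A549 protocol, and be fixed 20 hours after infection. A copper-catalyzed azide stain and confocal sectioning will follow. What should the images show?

**Analysis.** The protocol is being moved to a new cell type, and one of its steps is performed by the cell. Such steps transfer less reliably than bench chemistry, because enzymes that accept an unnatural substrate in one line may be scarce or more selective in the next.

EdC labels adenoviral DNA in A549, yet fails in the complementing lines HEK293 and HER911 despite replication, probably through poor activation by kinases. E1 is not an established cause, so failure in PER.C6 is only a suspicion. If it occurs, the images will be nearly blank and compartments badly undercounted.

A pilot should settle it. Stain infected PER.C6 for both EdC and viral DNA-binding protein, alongside replication-competent virus in A549. Antibody-positive compartments without click signal, when the control stains, point to failed incorporation. On parallel coverslips, try the replacement that works in HEK293 and HER911: 50 µM 5-vinyl-2′-deoxyuridine from 16 to 20 hours, detected after fixation with fresh 50 µM acridine orange–6-methyl-tetrazine for 4 hours at 37°C. Use this intercalating probe, since conventional tetrazines fail, and adopt whichever label marks the compartments above its no-nucleoside control.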